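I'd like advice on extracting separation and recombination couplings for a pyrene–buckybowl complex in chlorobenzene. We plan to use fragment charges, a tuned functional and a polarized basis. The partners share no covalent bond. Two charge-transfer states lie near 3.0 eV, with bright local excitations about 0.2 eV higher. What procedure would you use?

People usually fret over where to divide the fragments, but your separate molecules settle that.

The less visible choice is whether to declare part of the system self-contained. Impose such a structure wrongly, and the remaining estimates stretch to fit. Cell growth estimates can balloon when a rough lineage tree is held fixed and re-dated, possibly because division times compensate for misplaced cells.

Your fixed tree would be an isolated pair of states. Nearby excitations probably contaminate its off-diagonal charge difference, making charge separation look too short-lived.

The 3 eV gap would amplify that error. Two-state recombination couplings can be 30- to 100-fold too high even for fairly pure states, while separation couplings vary within about threefold. Labs report differing outcomes, so calculate both ways. For the multistate version, diagonalize the charge-difference matrix over the ground and all low-lying excited states, transform the Hamiltonian, and rediagonalize within the neutral and charge-transfer blocks. Use the elements between blocks once adding states no longer changes them.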